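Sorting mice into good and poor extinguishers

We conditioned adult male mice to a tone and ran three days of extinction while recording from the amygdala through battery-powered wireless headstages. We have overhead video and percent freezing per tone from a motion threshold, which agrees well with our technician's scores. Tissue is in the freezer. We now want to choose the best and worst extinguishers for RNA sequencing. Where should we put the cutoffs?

These mice carried batteries on their heads. Even an adult male may rest that load on the floor or wall, nose down or head tilted, making rest indistinguishable from freezing. Your poor extinguishers could simply be the animals that rested most. The technician faces the same ambiguity as the software, so their agreement settles nothing.

**Check before choosing cutoffs.** Film habituated, unconditioned mice for a full session with and without the assembly, adding a side camera. Compare locomotion, immobility, and propping. Evidence for this problem is only qualitative, so no weight can be assumed safe.

**If posture and immobility are unaffected,** confirm low baseline immobility and a rise with conditioned tones, then rank the mice.

**If propping appears,** tally ambiguous time separately and rank twice, counting it first as freezing and then as rest. Simply deleting it would discard real freezing. Trust the grouping only if it holds both ways.

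**If ambiguity is common,** or your overhead footage cannot reveal it, do not select tissue by these scores. Repeat with lighter, piloted hardware, or take behavior and tissue from a device-free cohort under the same protocol.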